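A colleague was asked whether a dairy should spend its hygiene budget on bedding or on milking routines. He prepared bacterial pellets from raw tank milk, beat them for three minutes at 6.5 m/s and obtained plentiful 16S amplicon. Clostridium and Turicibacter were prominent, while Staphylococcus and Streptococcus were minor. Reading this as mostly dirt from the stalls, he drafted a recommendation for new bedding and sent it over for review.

Re-extract with enzymes before beating: give lysozyme plus mutanolysin 30 minutes at 37 °C, then proteinase K 30 minutes at 55 °C. Beads alone can produce exactly this tilt away from staphylococci and streptococci, with reduced Shannon diversity and perfectly good yields, so the bedding advice is premature.

Nor is harder beating necessarily truer. Test gentle and hard settings on a whole-cell mock including both genera, Gram-negatives and Corynebacterium, and use the better match to its composition. Since reports are inconsistent, compare replicate digested and undigested portions before any money is spent.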